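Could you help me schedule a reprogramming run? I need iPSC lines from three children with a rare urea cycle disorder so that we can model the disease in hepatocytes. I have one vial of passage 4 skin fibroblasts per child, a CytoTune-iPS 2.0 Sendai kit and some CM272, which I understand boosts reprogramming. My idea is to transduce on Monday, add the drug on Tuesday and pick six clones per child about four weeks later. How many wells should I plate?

Cancel Tuesday's CM272 addition. Human fibroblasts given this drug after Sendai transduction produce no iPSC colonies, so you would spend all three vials without getting a clone, however many wells you plated. The boost you have heard about belongs to other vectors: yield rises about threefold with inducible lentivirus and also improves with episomal plasmids. Using the drug would mean moving to one of those, with plasmids as the choice for integration-free lines. Sendai is very efficient unaided, so transduce on Monday, plate the usual number of wells and feed with drug-free medium.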